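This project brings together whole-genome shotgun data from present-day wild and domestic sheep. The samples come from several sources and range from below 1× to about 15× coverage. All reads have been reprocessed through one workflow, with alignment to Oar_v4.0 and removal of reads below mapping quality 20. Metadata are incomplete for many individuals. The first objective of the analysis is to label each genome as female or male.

The choice of Oar_v4.0 matters here, because X coverage on this reference runs low in both sexes. Relative to autosomes, females tend toward 0.74 and males toward 0.42. Incomplete assembly is the suspected reason, and extra depth does not help. Human criteria, which require females to exceed 0.80, would return males, hardly any females and a compact group of unassigned animals.

Our decision limits will therefore come from the data. For each genome, length-normalized X read counts will be divided by the equivalent value for each autosome. The 26 quotients give a mean, Rx, and a standard error, SD/√26. Once a histogram shows two peaks, two-cluster k-means will locate them. The higher should be roughly double the lower and will be read as XX.

Both limits will lie between the peaks. Initially, XX will require Rx − 1.96 SE above 0.65, and XY will require Rx + 1.96 SE below 0.50, with the remainder left unlabeled. These values have limited support, so we will check the labels against whatever sexes the metadata supply.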